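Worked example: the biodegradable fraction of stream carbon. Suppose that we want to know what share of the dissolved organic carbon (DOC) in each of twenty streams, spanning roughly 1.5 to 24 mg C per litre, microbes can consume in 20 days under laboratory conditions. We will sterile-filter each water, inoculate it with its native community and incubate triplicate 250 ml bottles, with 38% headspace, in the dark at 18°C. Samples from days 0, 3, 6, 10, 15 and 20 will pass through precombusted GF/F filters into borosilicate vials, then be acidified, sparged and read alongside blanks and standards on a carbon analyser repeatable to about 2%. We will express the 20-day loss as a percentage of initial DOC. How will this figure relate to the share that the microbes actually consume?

The first thing to consider is whether DOC could fall without microbes consuming it. Darkness excludes photodegradation, precombusted glassware limits contamination, and acidifying and sparging removes inorganic carbon. Sorption and flocculation remain possible, but they would need to remove several percent of the pool to matter, which is unlikely in most prefiltered stream waters held at constant temperature. Analyser repeatability of 2% gives roughly 3 percentage points of uncertainty on a single start-to-end difference, and less with your triplicates and time course. That blurs a loss of a few percent but hardly threatens one of 15 or 20%.

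Some consumed carbon could also still be counted as DOC, because microbes release metabolites and small cells pass through GF/F filters. As a rough estimate, a million cells per millilitre at 20 fg each contain 0.02 mg C per litre, about 1% of your most dilute water even if every cell passed. Over 20 days, much of the assimilated carbon and most labile release products will be respired, so this should cause only a modest underestimate.

Oxygen shortage could stall the richest samples, but 95 ml of air holds roughly 0.8 mmol of oxygen, while 155 ml of water at 24 mg C per litre holds about 0.3 mmol of carbon. There is enough to oxidise all of it.

Your percentage loss should therefore be a good, slightly conservative estimate of the share that microbes consume under these conditions. Report it as 20-day biodegradable DOC at 18°C, understood as net removal, and treat losses below roughly 3% as poorly resolved. The design can stand as it is.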